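If a molecule survives the wash, must it be where you meant to put it? Researchers loading RNA into tiny vesicles sometimes hold the vesicles on beads. But the beads take up RNA too, and some withstands both rinsing and digestive enzymes. It gets counted as cargo without ever having entered a vesicle.

Others catch RNA that has been crosslinked to protein on nitrocellulose sheets, expecting loose RNA to pass through. Some sheets keep a portion anyway, and nobody knows why. The mechanisms may differ, but each support makes the intended process look more successful than it is.

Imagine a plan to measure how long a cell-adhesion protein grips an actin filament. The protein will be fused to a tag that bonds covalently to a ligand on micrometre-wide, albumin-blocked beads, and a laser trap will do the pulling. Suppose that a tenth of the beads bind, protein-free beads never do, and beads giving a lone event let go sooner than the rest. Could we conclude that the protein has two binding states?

This reading credits everything on the support to the designed attachment. Yet whatever a surface picks up for itself also enters the measurement. Protein clinging to albumin is the counterpart of the stray RNA, with a twist: it gets tugged, and a failing foothold looks like a bond letting go. The supposed weak state might say nothing about actin, and the count of active beads would be too high.

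Neither covalent chemistry nor careful blocking prevents some beads from binding once and never again, probably because adsorbed protein is dragged off. To find out how common they are, leave out just the ligand, add the complete fusion protein, and treat the beads identically. Count a bead as active only if it binds under load at least twice, which these controls should almost never do. Then set the lone events aside, and look for two states only among repeat binders that always release in a single step.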